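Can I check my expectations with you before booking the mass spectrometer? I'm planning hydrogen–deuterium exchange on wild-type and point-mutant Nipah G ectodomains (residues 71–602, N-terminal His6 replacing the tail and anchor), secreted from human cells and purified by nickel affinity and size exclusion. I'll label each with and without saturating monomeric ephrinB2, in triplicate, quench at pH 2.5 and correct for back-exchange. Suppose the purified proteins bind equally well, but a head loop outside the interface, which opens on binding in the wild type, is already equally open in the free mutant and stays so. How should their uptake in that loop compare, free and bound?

The obvious reading is that an open loop has fewer protected backbone amides and exchanges faster. The wild type should then gain deuterium there on binding, while the mutant starts high and stays high.

What could undo that? Unequal receptor occupancy could make the mutant look unresponsive, but the proteins bind equally well and ephrinB2 is saturating. Direct shielding by the receptor could mask opening, but this loop is outside the interface. If the substitution falls within a peptide you compare, it can alter intrinsic exchange, so use peptides of identical sequence. Back-exchange is corrected for, and beyond that you only need a normal time course, since differences vanish once every state is fully labelled.

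None of that overturns your expectation. Free wild type should have the lowest uptake, with bound wild type, free mutant and bound mutant all higher and about equal. The bound-minus-free difference should be positive for the wild type and near zero for the mutant, most clearly at short to intermediate labelling times.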